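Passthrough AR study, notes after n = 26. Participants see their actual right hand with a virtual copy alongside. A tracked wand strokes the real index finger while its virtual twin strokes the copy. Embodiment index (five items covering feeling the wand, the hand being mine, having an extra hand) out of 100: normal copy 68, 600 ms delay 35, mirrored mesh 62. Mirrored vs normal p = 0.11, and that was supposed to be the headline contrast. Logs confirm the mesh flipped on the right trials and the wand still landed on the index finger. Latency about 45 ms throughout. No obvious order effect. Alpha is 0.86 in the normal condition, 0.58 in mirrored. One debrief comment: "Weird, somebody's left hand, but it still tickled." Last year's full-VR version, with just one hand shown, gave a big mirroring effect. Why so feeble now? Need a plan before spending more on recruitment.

My best bet is that the index is hiding the effect. With the real hand visible, a wrong-sided hand can lose ownership while touch is still felt on both, so pooling the items dilutes the drop. That is less certain for a virtual hand than a rubber one, but "somebody's left hand, but it still tickled" describes exactly that. The fall in alpha also fits items coming apart, although it is noisy at this sample size. Delay disrupts both experiences, hence the big drop. The logs, constant latency and delay effect give me little reason to suspect the rig.

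I'll pause recruitment and plot all five items by condition, then calculate paired differences and confidence intervals for touch, ownership and extra hand separately. Ownership falling while touch holds would support this account, so I'll test each person's ownership difference minus their touch difference against zero, labelled as exploratory. Calling touch unchanged would need an equivalence test. I'll also rescore last year's data on the shared items, since a more ownership-heavy index could explain the discrepancy, though with only one hand shown, touch and ownership need not split this way.

The second possibility is that seeing the real hand changes ownership itself. In full VR, the mirrored hand had to stand in for the real one, whereas here it only has to be an extra. Ownership of the normal copy may also be low already, with touch items propping up the 68. Third, the flip may be easy to miss with flat, spread fingers, so I'll check the debriefs and make the thumb obvious. If every item drops slightly, the effect may simply be small. These numbers imply a standardised paired difference near 0.33, needing roughly 75 people for 80% power.

If the items split, I'll preregister a fresh sample with ownership as primary and touch as secondary, crossing normal and mirrored meshes with synchronous and delayed stroking. I'll use about three items per construct, specify whether each concerns the real or virtual hand, and counterbalance 60-second trials. I'll include a side-neutral ownership item, since "two right hands" could be rejected on wording alone. About 44 people gives 90% power for a standardised difference of 0.5.

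If they don't split, I'll pilot mirroring with the real hand visible versus masked in the same headset before funding more. Either way, I'll report the original contrast as inconclusive and won't top up this sample to chase significance.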